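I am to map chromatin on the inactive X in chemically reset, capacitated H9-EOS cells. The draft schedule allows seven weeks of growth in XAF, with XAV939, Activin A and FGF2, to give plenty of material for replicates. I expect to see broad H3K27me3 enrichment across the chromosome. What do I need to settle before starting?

Seven weeks in XAF stands out, because that is long enough for these cultures to lose bulk XIST altogether. Despite the continued Wnt inhibition, I would be mapping an eroded X. E8 keeps the marks longer, though I cannot count on it indefinitely. I will score coverslips at baseline, week three and collection, treating cells without both the XIST cloud and the H3K27me3 domain as eroded only when neither remains. XACT can accompany both, so it won't decide anything. I am changing the medium to E8 and collecting as soon as I have enough chromatin.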